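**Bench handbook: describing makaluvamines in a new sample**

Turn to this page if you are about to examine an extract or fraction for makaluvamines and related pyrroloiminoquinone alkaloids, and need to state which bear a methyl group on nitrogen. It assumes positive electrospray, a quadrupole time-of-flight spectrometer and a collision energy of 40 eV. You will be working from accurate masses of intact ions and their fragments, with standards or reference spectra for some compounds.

1. **Never assign N-methylation from methyl loss alone.** Under these conditions makaluvamine I, with no methyl group, loses •CH₃ (15.0235 Da) and CH₄ (16.0313 Da). N-methyl makaluvamines lose •CH₃ too, so the loss does not separate them.

2. **Calibrate and measure mass bias on known compounds.** For makaluvamine I, you must distinguish m/z 173.058 and 172.051 from 173.071 and 172.063, because the latter pair signifies loss of NH and •NH₂.

3. **Run a methyl-free and an N-methyl standard at your settings.** Use makaluvamines I and A, or an equivalent pair for another class. Ions provisionally identified as the methyl-free discorhabdins I and E also lose •CH₃, but how far the behaviour reaches across other classes, energies and instruments remains open.

4. **Interpret the pair.** If the methyl-free member loses •CH₃ or CH₄, reject those losses as evidence. If only the N-methyl member loses methyl, accept that as support for that class and those settings, and confirm independently. If neither does, the loss is uninformative.

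5. **Assign from precursor formula plus a reference-spectrum match.** This is the main identification step. Protonated I is calculated at 188.0818, and the methylated A and C at 202.0975. Retain methyl-loss peaks when matching spectra acquired under the same conditions, since they are real features.

6. **For tsitsikammamines, inspect the marker fragments.** One near 159.05 points towards N-methylation, and one near 145.03 points away from it. Putative 16,17-dehydro analogues lack both, so a missing marker decides nothing.

7. **With no reference or marker, first try a mass-shift comparison.** Seek an extra 14.0157 Da in the precursor and at least one core fragment, relative to an unmethylated member of the class. Prove this on standards before trusting it. Because a shift does not place the carbon on nitrogen, locate it by NMR or a standard's retention time and spectrum.

8. **Record the basis of each call.** If methyl loss is all you have, write "N-methylation not assigned".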